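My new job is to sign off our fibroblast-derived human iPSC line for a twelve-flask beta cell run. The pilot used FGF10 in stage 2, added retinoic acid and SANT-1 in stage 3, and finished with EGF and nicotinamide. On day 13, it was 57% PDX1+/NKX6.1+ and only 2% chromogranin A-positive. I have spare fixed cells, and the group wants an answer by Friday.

Nothing in this recipe blocks BMP, so my 57% could conceal intestinal gene expression and a dismal endocrine yield. Scant chromogranin offers no comfort. I will stain the spare cells for PDX1, NKX6.1 and CDX2, gate on the first two, and read the CDX2+ percentage inside that gate. If it is high, I will pilot 50 ng/mL Noggin across stages 2–4. An early LDN193189 pulse is tempting, but it can clean up the stain while leaving output poor. Noggin is not widely validated either, so my signature waits for C-peptide/NKX6.1 results beside the current recipe.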